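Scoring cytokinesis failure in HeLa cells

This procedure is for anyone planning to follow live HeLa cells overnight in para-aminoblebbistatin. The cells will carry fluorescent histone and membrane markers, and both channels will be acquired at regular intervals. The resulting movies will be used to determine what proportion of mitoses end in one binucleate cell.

1. Shield treated cultures from light. Purple sea urchin embryos arrested with this inhibitor resume constriction, and can divide without washout, under 5–7 minutes of intense white fiber-optic light. Whether HeLa cells or fluorescence excitation behave similarly is unknown, so movies alone might understate the block.
2. Before collecting data, run one treated dish through the complete acquisition and keep a duplicate dark. This tests the exposure you will really use.
3. Match their temperatures and watch for illumination heating the medium. The urchin effect could reflect either heat or drug inactivation.
4. Verify division in solvent controls, since otherwise undivided cells tell you little.
5. Score both dishes at the same time. Count pronounced furrows or finished divisions as escape, because slight narrowing can accompany an intact block.
6. If both escape, review dose, dissolution and timing, as the block is failing even in darkness.
7. If only the imaged dish escapes, get endpoints from unexposed dishes, try lowering light and heat, and compare again. Gentler settings still need testing.
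8. If neither escapes, use that acquisition for the experiment.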